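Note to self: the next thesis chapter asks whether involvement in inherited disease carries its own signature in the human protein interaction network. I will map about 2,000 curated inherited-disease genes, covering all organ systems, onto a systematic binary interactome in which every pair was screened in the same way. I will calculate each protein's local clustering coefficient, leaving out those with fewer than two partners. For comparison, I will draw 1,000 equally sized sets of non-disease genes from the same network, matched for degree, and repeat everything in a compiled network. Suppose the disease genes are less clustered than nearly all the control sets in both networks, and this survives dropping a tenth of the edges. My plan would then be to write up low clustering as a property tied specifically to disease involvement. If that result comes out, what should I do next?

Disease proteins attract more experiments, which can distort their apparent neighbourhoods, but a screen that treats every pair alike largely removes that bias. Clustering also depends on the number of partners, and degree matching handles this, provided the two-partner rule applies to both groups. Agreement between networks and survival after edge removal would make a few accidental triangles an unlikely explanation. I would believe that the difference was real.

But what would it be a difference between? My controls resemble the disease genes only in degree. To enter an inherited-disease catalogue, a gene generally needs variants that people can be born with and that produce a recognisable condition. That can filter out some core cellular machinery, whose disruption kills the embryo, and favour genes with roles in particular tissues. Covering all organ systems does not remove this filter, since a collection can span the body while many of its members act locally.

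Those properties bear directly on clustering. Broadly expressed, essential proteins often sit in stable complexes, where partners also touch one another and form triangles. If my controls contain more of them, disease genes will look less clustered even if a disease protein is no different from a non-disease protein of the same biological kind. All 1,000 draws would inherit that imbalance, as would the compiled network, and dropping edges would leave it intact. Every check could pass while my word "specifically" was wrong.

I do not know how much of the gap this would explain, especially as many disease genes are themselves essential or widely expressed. Those two labels may therefore be poor proxies for what makes triangles. What do the proteins actually do? A metabolic enzyme and a spliceosome subunit can both be essential and ubiquitous, yet one works largely alone and the other inside a dense complex. If disease genes favour sparsely connected processes, any genes from those processes could show my result. I need controls with the same mixture of functions.

Before writing, I will label genes with several dozen broad Gene Ontology process terms, omitting electronic annotations and those inferred from interactions, which would be circular. Each gene carries several terms, so sampling term by term would distort the totals. Instead I will start from each degree-matched set and swap in non-disease genes of similar degree, accepting swaps that bring the term counts closer to the disease set's until improvement stops. I will check that the 1,000 sets remain distinct, and whether essentiality and expression are still unbalanced.

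The chapter will show both comparisons. If the gap disappears, it is consistent with functional composition, and if it persists I can claim an association beyond the annotated functions.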